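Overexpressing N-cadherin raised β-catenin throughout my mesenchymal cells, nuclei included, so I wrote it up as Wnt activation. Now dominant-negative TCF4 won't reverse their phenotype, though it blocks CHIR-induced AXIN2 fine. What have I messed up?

Probably only the interpretation. N-cadherin binds β-catenin and protects it from degradation, so overexpression can raise total levels without activating Wnt targets, and it often dampens signalling by sequestering the protein. Your CHIR control shows the dominant negative works, so the phenotype is probably TCF-independent.

The nuclear signal may be membrane or cytoplasmic fluorescence from above and below a flat nucleus, or a real increase that isn't driving transcription. Check thin confocal sections and the background-subtracted nuclear-to-cytoplasmic ratio per cell, which cancels a proportional rise throughout the cell. If CHIR raises the ratio and N-cadherin doesn't, you have accumulation without nuclear enrichment. The ratio may not track signalling in every cell type, so confirm with the qPCR below. You can also fractionate and blot for N-cadherin too, to catch membrane contamination.

The quickest deciding experiment is AXIN2 qPCR in control and N-cadherin cells, each with and without dominant-negative TCF4, with CHIR as the positive control. Add TOPFlash/FOPFlash if you have it. If N-cadherin leaves these flat or lower, drop the Wnt claim. If they rise and the dominant negative blocks that, signalling is on, but either it isn't maintaining the phenotype or you blocked it too late. Expressing the dominant negative before N-cadherin separates those.

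If Wnt is off, test adhesion next with an N-cadherin blocking antibody or an adhesion-defective mutant. β-catenin knockdown is harder to interpret because it can affect junctions too.

For now, change the write-up to "N-cadherin overexpression increased β-catenin abundance, and the phenotype was not reversed by dominant-negative TCF4", and tell anyone who has the earlier version.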